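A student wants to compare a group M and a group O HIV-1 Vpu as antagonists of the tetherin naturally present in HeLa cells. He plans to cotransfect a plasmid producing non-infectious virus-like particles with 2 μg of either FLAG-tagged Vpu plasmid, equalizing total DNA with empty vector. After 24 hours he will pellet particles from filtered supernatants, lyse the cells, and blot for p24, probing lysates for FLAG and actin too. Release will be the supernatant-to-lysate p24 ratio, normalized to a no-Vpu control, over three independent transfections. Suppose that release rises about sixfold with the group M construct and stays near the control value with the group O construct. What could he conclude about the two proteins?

HeLa cells retain budding particles through endogenous tetherin, so a sixfold rise with group M Vpu shows that the assay can detect antagonism. Using the supernatant-to-lysate ratio largely corrects for differences in transfection and Gag production.

Equal plasmid masses need not give equal protein, so the group O construct might appear inactive through poor expression. To explain essentially no response against a sixfold one, however, the shortfall would probably have to be substantial. The planned FLAG blot detects both proteins through the same epitope and would expose such a gap. Only a faint or missing group O band would call for a plasmid titration. Poor expression is also unnecessary to explain the result, since most group O Vpus are weak antagonists of human tetherin, with Nef supplying that function in these viruses.

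With reasonably comparable FLAG signals, he can conclude that this group M Vpu promotes particle release, as expected for an effective tetherin antagonist, whereas this group O Vpu has little or no such activity under the same conditions. The conclusion concerns these two proteins and does not imply that group O Vpu lacks other functions or that group O viruses cannot counter tetherin.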